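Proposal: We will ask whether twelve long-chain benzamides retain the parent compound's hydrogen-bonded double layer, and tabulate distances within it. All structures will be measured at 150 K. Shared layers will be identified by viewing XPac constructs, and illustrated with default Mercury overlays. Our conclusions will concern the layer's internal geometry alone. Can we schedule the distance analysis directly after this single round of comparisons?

Review: Thermal expansion is the obvious objection to comparing distances, but the common temperature answers it.

More interesting is that both tools can announce agreement after matching only part of a structure, leaving differences elsewhere unseen. XPac may call alternate molecules a 3-D construct, while Mercury's 15 molecules may cover one double layer whose stacking varies. A claim of isostructurality would therefore need a construct containing every molecule and a full overlay of 20 to 30.

For that to do harm, however, the conclusion must extend beyond what was matched. These benzamides may indeed stack differently, but the authors ask only about the layer, which they will view directly. A compound that retains it belongs in their table wherever the next layer lies, and its distances come from its own coordinates.

I support the schedule. Keep the default overlays, and go straight on to measuring the shared layers.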